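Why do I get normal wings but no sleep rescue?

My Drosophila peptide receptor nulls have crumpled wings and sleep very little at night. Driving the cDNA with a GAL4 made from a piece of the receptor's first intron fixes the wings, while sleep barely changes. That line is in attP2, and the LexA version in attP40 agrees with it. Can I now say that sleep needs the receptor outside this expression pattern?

Best answer: Not yet. That intronic piece could reduce sleep by itself while sparing wings, and swapping activator and landing site would simply reproduce the artifact. Load your monitors with receptor-normal flies carrying each driver without an effector, at the rescue dosage, plus background-matched controls. If carriers sleep less, your failed rescues say nothing about location. Then drop the fragment and rescue using an unrelated enhancer with verified overlap and no sleep effect alone. It is unknown how common this problem is, and clean driver controls would make missing cells more plausible.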